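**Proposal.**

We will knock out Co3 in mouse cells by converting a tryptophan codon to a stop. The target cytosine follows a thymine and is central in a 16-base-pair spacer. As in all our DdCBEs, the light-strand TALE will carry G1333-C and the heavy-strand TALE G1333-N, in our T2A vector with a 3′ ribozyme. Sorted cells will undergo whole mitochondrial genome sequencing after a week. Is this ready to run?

**Review.** A fixed layout for a split enzyme made me pause. Placement of the halves influences which strand is edited, probably through how the enzyme meets the helix, so a habit can handicap a good site. That happens when G1333-C rides on the TALE recognizing the strand that carries the target.

Here it doesn't. Co3's coding sequence is on the light strand, and a tryptophan stop is made by editing the noncoding strand, so your cytosine is on the heavy strand. It is also central, where the rule applies. G1333-C belongs on the opposite, light-strand TALE, exactly where you have it, and your vector already restrains expression to limit off-target editing. Proceed as written.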